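Passing an early milestone overstates success whenever a harder one lies ahead. Take fly larvae whose production of moulting hormone is broadly weakened. Feed them cholesterol and many moult once, probably using leftover enzyme activity, and then stall. Score that first moult and you announce a rescue, blaming cholesterol supply. Score the furthest stage reached and you see how little was restored.

Now for a budgeting problem.

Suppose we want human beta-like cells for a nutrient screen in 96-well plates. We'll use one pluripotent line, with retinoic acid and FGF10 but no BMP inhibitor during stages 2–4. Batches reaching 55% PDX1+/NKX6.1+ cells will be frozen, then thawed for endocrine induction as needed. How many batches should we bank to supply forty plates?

We would be budgeting for finished cells by counting unfinished ones, and such a count includes everything that will fail later. Double-positivity is our first moult, and endocrine induction is the later one. The resemblance is only in the logic, but it warns that we could fill a freezer and still run short.

Here is what the flies can't tell you. Without BMP inhibition, the double-positive cells themselves can carry an intestinal program, possibly from posterior patterning, and yield almost no C-peptide. Having few premature endocrine cells is no reassurance.

So before banking, add CDX2 to the stage 4 stain and find what fraction of double-positive cells express it. If that is high, try 50 ng/mL Noggin throughout stages 2–4. Low CDX2 alone won't do, since LDN193189 in stage 2 only also lowers it without improving endocrine output. Thaw and induce pilot vials from both the original and revised protocols, and calculate the number of batches from C-peptide+/NKX6.1+ cells per vial.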